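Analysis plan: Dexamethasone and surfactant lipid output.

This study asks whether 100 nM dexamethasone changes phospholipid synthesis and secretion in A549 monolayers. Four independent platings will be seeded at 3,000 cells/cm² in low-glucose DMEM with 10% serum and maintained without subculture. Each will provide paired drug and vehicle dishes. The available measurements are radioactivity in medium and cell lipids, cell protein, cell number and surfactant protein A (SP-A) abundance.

The primary endpoint will be secretion on day 7, near its expected maximum per unit protein. Dishes will receive 0.5 µCi/mL carbon-14 acetate without serum for the preceding 48 hours. We will compute medium lipid counts/mL × volume ÷ cell protein, compare drug with vehicle within each plating, and repeat the calculation per cell.

Phosphatidylglycerol labelling will be assessed by thin-layer chromatography in separate dishes labelled from day 2 to day 4, because its synthesis wanes thereafter and is negligible by day 25. Absolute incorporation will accompany all percentages.

Collection will not be postponed to await growth arrest, lipid storage or an SP-A rebound. Those features coincide with metabolic deterioration and substantial death, so a late comparison could confuse altered survival with altered secretion. Annexin V and propidium iodide staining of matched unlabelled wells will flag possible membrane lipid release.

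Because the peak's position is less secure than the late decline, a vehicle-only pilot will check days 4, 7 and 10 beforehand.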